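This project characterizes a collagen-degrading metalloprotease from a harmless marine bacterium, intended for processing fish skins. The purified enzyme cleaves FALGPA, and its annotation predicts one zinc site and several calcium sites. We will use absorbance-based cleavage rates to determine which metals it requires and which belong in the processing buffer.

We will pilot EDTA and 1,10-phenanthroline separately, because failed rescue can reflect the chelator chosen. Collagenase T's peptidase domain regains activity after EDTA with zinc plus calcium, yet neither metal nor the pair reverses overnight phenanthroline treatment. Findings elsewhere are mixed, so our enzyme needs its own check.

Desalted samples and mocks will receive nothing, zinc, calcium or both. We will select the chelator giving the best rescue, scoring recovery as Vmax divided by that of the mock given both metals. A few-fold gain over substantial residual activity will count as success.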